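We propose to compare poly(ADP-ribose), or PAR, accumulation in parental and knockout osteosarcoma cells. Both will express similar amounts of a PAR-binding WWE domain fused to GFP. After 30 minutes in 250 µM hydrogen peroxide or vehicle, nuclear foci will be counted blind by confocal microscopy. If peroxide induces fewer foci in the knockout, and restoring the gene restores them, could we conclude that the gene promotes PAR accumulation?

The probe is exposed to the stimulus, so I considered whether the treatment might silence its own readout and disguise a response. Split-luciferase WWE sensors have that weakness. Above about 50 µM peroxide their output is suppressed, possibly by oxidation, so this dose would understate PAR.

That problem, however, belongs to the luciferase readout, and this proposal contains no luciferase. It records where a fluorescent probe gathers, and such probes still report PAR after 30 minutes at 250 µM.

The result would support the proposed conclusion. Keep the dose, and compare the induced foci across the lines as planned.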